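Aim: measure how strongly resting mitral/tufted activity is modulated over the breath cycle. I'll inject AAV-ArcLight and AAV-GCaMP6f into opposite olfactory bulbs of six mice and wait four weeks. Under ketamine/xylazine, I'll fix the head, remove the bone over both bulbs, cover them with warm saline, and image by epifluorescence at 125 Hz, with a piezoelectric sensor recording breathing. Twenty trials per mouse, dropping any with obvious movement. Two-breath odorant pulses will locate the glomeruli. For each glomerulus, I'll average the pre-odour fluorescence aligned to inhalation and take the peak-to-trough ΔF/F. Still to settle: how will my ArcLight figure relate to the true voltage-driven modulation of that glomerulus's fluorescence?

If my figure proved wrong despite clean trials and clear odour maps, I would suspect something that repeats with every breath. Inhalation-aligned averaging preserves such artefacts, and rejecting obvious movement misses them.

That takes me back to the craniotomy. Head fixation holds the skull, but saline leaves the bulbs free to pulse with breathing, shifting focus and moving vessels across my regions. As a rough estimate, a few micrometres across a brightness gradient of 0.1% per micrometre gives several tenths of a percent, comparable to plausible resting ArcLight signals. Breath-linked blood volume changes would add absorption artefacts. A convincing GCaMP6f rhythm wouldn't reassure me, because its larger signals can outweigh contamination that dominates ArcLight.

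I therefore expect my figure to mix voltage with substantial artefact. Overestimation is likelier, but opposing phases could cancel, so it isn't even an upper bound, and the ratio needs measuring. I would stabilise the bulbs with agarose and a coverslip, register the frames, and run the same analysis on voltage-insensitive, membrane-targeted GFP in the same cell population. I would attribute modulation to voltage only where it clearly departs from that control's amplitude and phase.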